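When two lines of stem-cell-derived heart cells have equally long electrical beats under pacing, it is easy to conclude that their genetic difference does nothing. Yet they may differ when beating freely. The imposed stimulus probably arrives before their starting voltages have had time to drift apart.

A similar trap awaits worm geneticists. Nematodes lacking the timing gene lin-42 make adult skin ridges too early, but certain fluorescent markers nearly erase the defect, possibly because their many promoter copies tie up a necessary factor. In both cases, a tool applied evenly to all groups changes the biology it was meant to reveal.

Worked case.

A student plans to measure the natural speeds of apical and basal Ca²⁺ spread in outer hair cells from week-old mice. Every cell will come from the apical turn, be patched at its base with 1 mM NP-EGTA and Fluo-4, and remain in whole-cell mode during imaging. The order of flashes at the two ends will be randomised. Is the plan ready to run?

No cell in this design escapes the apparatus, so no comparison can expose its influence. Like pacing, the pipette buys uniformity at the expense of native conditions. Like the worm marker, its cargo is easily mistaken for a bystander. NP-EGTA chelates Ca²⁺, and its constant renewal, as native buffers wash out, probably makes the base a sink. The student could underestimate speed threefold and find a spurious twofold preference for the apex.

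The plan needs changing. A marker can be left out, but the cage is indispensable, so the remedy lies in delivering it to cells that stay unpatched. Dilute NP-EGTA AM and Fluo-4 AM to 20 µM each in DMEM with 250 µM sulfinpyrazone. Incubate for 40 minutes at 37°C, rinse three times in L-15, and image immediately. Begin with 5 ms flashes, estimate speed from distance against half-rise time, and compare directions at similar amplitudes within each batch.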